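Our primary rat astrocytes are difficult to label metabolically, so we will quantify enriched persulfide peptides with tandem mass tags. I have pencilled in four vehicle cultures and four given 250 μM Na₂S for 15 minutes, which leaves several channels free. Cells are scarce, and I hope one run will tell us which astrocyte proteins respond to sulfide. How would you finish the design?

A quick two-group run could lead you to declare astrocytes unresponsive, or the assay broken, with no way to tell which. Whatever the labeling scheme, a short sulfide pulse may leave virtually every site without a measurable gain, although polysulfide or hours of a slow-release donor can lift most of them.

Spend a few cultures on a pilot first. Compare vehicle, your Na₂S pulse, a longer Na₂S exposure, and a positive control of 200 μM Na₂S₄ for 30 minutes. Unlike sulfide, this polysulfide can modify reduced thiols directly. Normalize using non-cysteine peptides from unenriched input, because equalizing the enriched channels would remove a widespread increase.

If only Na₂S₄ responds, the assay works, and you should explore sulfide doses and durations before committing more cells. If nothing responds, troubleshoot the workflow. Give Na₂S₄ your spare channels in the final run.

Astrocytes may well respond, as reports conflict. In some cells, sulfide salts raise overall persulfidation after 1 to 24 hours, and the cause of that difference remains untested. Measure total signal in matched wells to check yours.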